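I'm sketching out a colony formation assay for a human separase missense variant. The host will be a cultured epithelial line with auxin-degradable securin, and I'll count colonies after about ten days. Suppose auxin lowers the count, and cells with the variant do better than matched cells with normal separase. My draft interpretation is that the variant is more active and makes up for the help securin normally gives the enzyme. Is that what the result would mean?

I can't say until I know what more separase does to these cells. My draft treats depletion as a null and assumes the enzyme is in short supply, but securin is also its inhibitor.

Budding yeast shows how that reasoning can fail. In W303 at 25°C, securin-degron cells grow poorly because of excess separase activity. Additional ESP1 or the ESP1-3D allele makes matters worse, while esp1-3A gives partial relief, yet both alleles hurt cells with the securin gene deleted. I can't assume human cells follow suit, but it's a risk to check, and a knockout line wouldn't check it for me.

Here is what I need to do.

First, and most importantly, I'll give the degron line a modest extra dose of wild-type separase, with an empty-vector partner, and select for both constructs.

Second, I'll plate each with and without auxin, using the dose and timing planned for the variant. The untreated wells will show whether extra separase is harmful regardless of depletion.

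Third, I'll look for a known, mildly weakened separase to include, since the extra dose only tells me about raising activity.

Fourth, I'll compare the variant with wild type in that same degron line at matched expression. Colony counts also respond to where the enzyme goes and what it binds, so they will suggest its activity without measuring it.

Then I'll let the extra-dose wells set my reading. If they match the vector wells, I have no calibration and will claim no direction. If they recover on auxin, that points to too little separase, and my draft remains reasonable. If they lose colonies only on auxin, I'll reverse the draft and describe a rescuing variant as probably less active.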